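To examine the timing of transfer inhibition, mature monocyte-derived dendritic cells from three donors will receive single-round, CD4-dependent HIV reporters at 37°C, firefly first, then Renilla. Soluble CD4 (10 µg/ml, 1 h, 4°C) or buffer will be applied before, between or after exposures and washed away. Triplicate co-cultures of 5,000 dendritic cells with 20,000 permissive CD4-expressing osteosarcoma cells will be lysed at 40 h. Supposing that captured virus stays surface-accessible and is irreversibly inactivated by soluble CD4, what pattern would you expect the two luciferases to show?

Each signal begins with a virion captured by a dendritic cell. That virion can be washed off, degraded, inactivated or passed to a target, where luciferase is made only after infection. Firefly virus waits longer and may lose more activity, so compare each reporter with its own buffer control on the same schedule.

Some virus could instead infect the dendritic cells, generating signal without transfer and escaping later treatment. Mature dendritic cells are poorly permissive, however, with strong restriction of reverse transcription by SAMHD1, and they are outnumbered fourfold by permissive targets. To obscure the pattern, they would need to supply a sizeable share of the light. They should contribute only a small background, which wells without targets would measure.

Soluble CD4 could also carry over and inhibit virus added later. Washing should dilute it far below an effective concentration, and uninfected dendritic cells have no high-affinity site to retain it. The amount bound to the first virus is tiny compared with the treatment dose. Capture of the second virus does not depend mainly on cellular CD4 and should proceed normally.

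Under your assumptions, treatment before both exposures should leave both luciferases near their buffer values. Treatment between exposures should strongly reduce firefly while sparing Renilla, because only the firefly virus is present to be inactivated. Treatment after both should strongly reduce both. The single-round reporters cannot spread to refill the lost signal, so this pattern should persist at 40 hours.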